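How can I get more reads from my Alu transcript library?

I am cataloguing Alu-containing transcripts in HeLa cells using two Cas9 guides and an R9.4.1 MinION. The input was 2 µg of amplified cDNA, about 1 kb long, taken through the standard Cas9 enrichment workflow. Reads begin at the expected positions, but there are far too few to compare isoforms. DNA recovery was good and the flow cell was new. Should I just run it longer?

The standard workflow suppresses background with phosphatase alone, which leaves every 3′ hydroxyl available. Your input has about 6 pmol of ends (3 × µg ÷ kb). They probably pick up adapters by one strand, and these tie up pores without giving reads. Look at your pore activity plot, where I would expect more than half to be labelled adapter. Neither extra time nor Short Fragment Buffer will cure that.

Remake the library, starting by terminating those ends. Put your 2 µg in 50 µL of transferase buffer with 0.1 mM ddGTP, 0.25 mM CoCl₂ and 20 U terminal transferase. After two hours at 37 °C, kill the enzyme at 75 °C for 20 minutes and do a bead cleanup. Now dephosphorylate and cut as before.

Before tailing and ligating, strip off the bound Cas9 with a thermolabile protease and heat-inactivate it. That alone can roughly quadruple your data.

This fix has not been widely tested, but you will know within 30 minutes of loading, because the adapter state should be almost gone.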